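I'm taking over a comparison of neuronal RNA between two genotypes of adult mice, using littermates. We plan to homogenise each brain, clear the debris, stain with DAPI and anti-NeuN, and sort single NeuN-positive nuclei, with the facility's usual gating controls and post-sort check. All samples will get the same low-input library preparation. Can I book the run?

Genetic background would be most people's concern, but littermates cover that.

I'm calling one fraction of a mixed tissue "neurons", so I should ask how things get into it. With the non-neuronal antibody cocktail, being unlabelled is enough. That method can reach 90% purity, but some labs find endothelium or oligodendrocytes in the flow-through, so its users need to check markers and may need CD31 or O4 depletion.

That failure depends on collecting the unlabelled material. My sorter requires a neuronal signal, and endothelial and oligodendrocyte nuclei lack NeuN, so they go to waste. There is no reason to add depletion beads. I'll book the run with its ordinary controls.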